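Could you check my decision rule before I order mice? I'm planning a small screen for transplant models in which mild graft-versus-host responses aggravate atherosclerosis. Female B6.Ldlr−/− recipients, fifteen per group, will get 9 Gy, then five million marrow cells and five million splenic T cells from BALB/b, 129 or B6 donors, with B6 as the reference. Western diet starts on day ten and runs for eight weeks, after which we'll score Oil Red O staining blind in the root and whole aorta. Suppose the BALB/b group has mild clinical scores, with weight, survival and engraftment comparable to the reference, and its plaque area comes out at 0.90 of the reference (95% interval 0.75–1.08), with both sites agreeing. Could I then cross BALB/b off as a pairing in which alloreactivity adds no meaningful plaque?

Your interval is reasonably tight, with an upper limit only 8% above the reference, so low power isn't my main objection. Blind scoring and agreement between sites make a measurement quirk unlikely. Comparable weight and survival argue against wasting or selective loss hiding plaque, and comparable engraftment argues against graft failure. Mild clinical scores are what you set out to obtain. I'd accept that this BALB/b transplant produces little or no more plaque than the B6 transplant.

Whether alloreactivity adds plaque depends on what else changed, though. After 9 Gy and reconstitution, the monocyte that enters the artery wall, meets retained LDL and becomes a foam cell is largely donor derived. In one group it has a B6 genome, and in the other a BALB background. Sharing H-2b doesn't make those cells handle lipid or respond to inflammation alike. BALB mice are relatively resistant to atherosclerosis, and their macrophage and T cell responses differ from those of B6. How much of that resistance would travel with the marrow here is unknown, and findings on this vary from lab to lab, but it could work directly against the effect you want to detect.

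Purely as an illustration, if BALB/b marrow alone gave 0.65 of the reference plaque area, your 0.90 would represent an increase of about 38%. If it gave 0.90, there would be no increase. Your design returns the same result in both cases, and normal weights and engraftment can't separate them. Nor can the 129 group, which brings its own background, or more mice in the existing arms.

So no, you couldn't cross BALB/b off on that result. I'm confident that the comparison is confounded, although actual masking is only a risk. Before ordering, add marrow-only arms for B6 and for each donor you want to be able to exclude, using T cell depleted marrow throughout so that those arms provide a baseline with minimal graft-versus-host activity. Estimate the effect of adding splenic T cells within each donor strain, and cross BALB/b off only if the interval for its effect, relative to the same effect in B6, excludes the smallest increase you would consider meaningful.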